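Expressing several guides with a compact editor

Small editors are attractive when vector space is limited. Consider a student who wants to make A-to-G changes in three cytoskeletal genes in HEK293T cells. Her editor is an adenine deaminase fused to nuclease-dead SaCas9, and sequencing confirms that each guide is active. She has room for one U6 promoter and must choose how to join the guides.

The choice depends on the protein. Engineered, dead Cas12j-8 editors can use plain repeat-spacer arrays in these cells, so processing elements are best held in reserve for them. This student has a Cas9 editor, whose joined single-guide RNAs need separating to work reliably. She should follow standard practice and place a tRNA before each complete guide, allowing cellular RNase P and RNase Z to release it. She should then compare editing at each site with a mixture of single-guide plasmids, using equal editor and total guide DNA.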